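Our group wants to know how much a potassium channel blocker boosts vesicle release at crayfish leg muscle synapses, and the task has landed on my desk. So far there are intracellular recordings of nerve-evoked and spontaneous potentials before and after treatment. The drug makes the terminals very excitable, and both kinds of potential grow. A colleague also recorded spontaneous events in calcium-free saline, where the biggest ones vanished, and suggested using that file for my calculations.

Losing the biggest events does not prove that the rest are single vesicles. If they remain multivesicular, I will underestimate the drug's effect. I need quantal size from evoked responses, so I will reduce calcium, separately with and without drug, until roughly four in five stimuli release nothing despite exciting the nerve. After about 100 successes, the histogram's first peak above failures becomes my divisor for responses at working calcium, provided membrane properties are comparable. This reasoning rests on indirect fly evidence, so I will check that the peak holds as calcium drops further.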